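# Drosophila larvae leave Ecc15-contaminated yeast on nutrient agar but stay on plain agar

When you test whether larvae avoid a bacterium, it is natural to mix an overnight culture into yeast paste and treat plain agar or agarose as a neutral arena. With Erwinia carotovora carotovora 15 (Ecc15), that choice hides the response. Second-instar larvae rapidly leave yeast containing stationary-phase Ecc15 on LB or apple agar, but they stay on the same mixture on plain agar or agarose.

Escape requires both a nutrient plate and live bacteria, and heat-killed Ecc15 produces no response. The likely reason is that stationary-phase cells must resume metabolism to make aversive cues, and yeast paste alone supplies too little nourishment. The plate could instead act on the larvae, making them more willing to leave the food. Either way, run the assay on LB or apple agar.

Resuspend pelleted overnight Ecc15 in PBS at OD600 200. Mix 100 µL into 0.5 g of yeast for a nominal OD600 of 40, and use 100 µL patches. Start by resting each patch on the plate for 30 minutes at room temperature before adding larvae. This rest works, although whether it is necessary isn't established.

You can tell the setup is working on LB when larvae placed on the contaminated patch begin leaving within minutes, while those on clean yeast stay. At OD600 20–40, expect more than 80% to leave by 2.5 hours. At OD600 5–10, the initial response is weaker, but nearly all leave by 24 hours.

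Score choice assays late as well as early. Larvae that start between clean and contaminated patches show no preference at 20 minutes but clearly avoid Ecc15 at 120 minutes.

The plate dependence holds for second-instar w1118 larvae with stationary-phase Ecc15 in yeast. Whether it extends to log-phase cultures, other Erwinia species or other larval stages isn't established. Nutrient agar does not make every bacterium trigger rapid escape. Over the same few hours on LB, larvae stay on yeast containing E. coli, Pseudomonas entomophila or Levilactobacillus brevis at OD600 40, although P. entomophila can prompt slower avoidance.

Before interpreting a lack of avoidance, run your live mixture and clean yeast on LB and your plain arena side by side for 2.5 hours. If larvae stay on both plates, check the dose and run an Ecc15 positive control on LB before concluding that they lack a rapid escape response. If they stay on clean yeast but leave contaminated food equally on both, your plain arena is fine. If they stay on clean yeast and leave contaminated food only on LB, switch to nutrient plates.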